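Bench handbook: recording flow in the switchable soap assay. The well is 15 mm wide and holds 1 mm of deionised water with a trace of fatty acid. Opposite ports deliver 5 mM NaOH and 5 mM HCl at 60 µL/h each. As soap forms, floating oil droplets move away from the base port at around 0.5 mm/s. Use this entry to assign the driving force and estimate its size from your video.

Molar feeds can circulate a shallow bath without any surfactant, possibly because of their density. These feeds are millimolar, so the usual Marangoni interpretation applies.

1. Confirm the concentrations on the syringes. At 5 mM, density differences are only about 0.2 kg/m³. For depth h, width L and viscosity μ, the buoyant speed Δρgh³/(48μL) is then a few micrometres per second, far below the droplet speed.
2. Note the pumping speed, Q/(hL), where Q is the feed rate. It is about 1 µm/s, so displacement by incoming liquid is also negligible.
3. Track droplets clear of the wall, because the meniscus can move them independently. Average over about two minutes of steady feeding to reduce noise.
4. Report the motion as Marangoni flow. Soap lowers the tension near the base port, and the surface moves toward higher tension.
5. Convert the speed u to a tension difference with Δγ ≈ 4μLu/h, which gives about 0.03 mN/m. Use this as the working estimate, since tensiometry on separate solutions gives only an upper bound.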